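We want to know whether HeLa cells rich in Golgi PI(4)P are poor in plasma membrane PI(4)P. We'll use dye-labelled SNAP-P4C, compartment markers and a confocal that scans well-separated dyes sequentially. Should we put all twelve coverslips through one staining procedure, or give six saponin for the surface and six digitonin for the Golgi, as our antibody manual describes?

**Best answer:** Bleed-through is the usual worry with correlations, but sequential scanning of well-separated dyes largely removes it.

Look instead at where the second option comes from: it was devised for a different detection reagent. A stain's blind spots depend on reagent and preparation together, so a workaround can become unnecessary when the reagent changes. Here, keeping the antibody's workaround would put your two measurements in different cells, leaving nothing to correlate.

SNAP-P4C doesn't need separate detergents. For unknown reasons, it labels plasma membrane, Golgi and endosomes together, so treat all twelve alike. Fix for 20 minutes in 4% paraformaldehyde with 0.2% glutaraldehyde, prewarmed to 37°C. Quench, then stain on ice for 45–60 minutes with 500 nM probe, 0.5% saponin and 5% BSA. Wash cold and post-fix in 2% paraformaldehyde. Then use your markers to take a Golgi and a plasma membrane intensity from every cell.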